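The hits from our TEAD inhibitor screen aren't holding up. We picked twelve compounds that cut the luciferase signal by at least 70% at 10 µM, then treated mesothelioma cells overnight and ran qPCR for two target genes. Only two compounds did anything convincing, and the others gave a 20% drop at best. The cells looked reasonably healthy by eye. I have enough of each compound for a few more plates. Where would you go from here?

I would run a counterscreen next, because my best bet is that most of the ten are reporter artifacts. Firefly luciferase inhibitors are common in libraries at 10 µM, and two hits surviving out of twelve is a respectable result.

The quickest test uses very little compound. Add each at 10 µM to lysate from untreated reporter cells, wait about 15 minutes and read with your screening reagent against DMSO. A drop means enzyme inhibition or light absorption, and I would set those compounds aside unless they also worked by qPCR.

The next possibility is general suppression of transcription or mild toxicity, which is easy to miss by eye. Test the survivors, including your two good hits, at 0.1, 0.3, 1, 3 and 10 µM on the TEAD reporter and a constitutive firefly reporter, with a cell count or resazurin readout. Keep those that inhibit the TEAD reporter well below the concentrations that affect the controls.

Some could still be real inhibitors that your qPCR conditions missed. Palmitate-pocket binders can act slowly or favor particular TEAD paralogs, and a different cell line or more serum can reduce potency. Retest selective compounds at 6, 24 and 48 hours in a TEAD-dependent line such as NCI-H226, measuring CCN2, CCN1 and ANKRD1 against two reference genes. Include a known inhibitor, such as VT103 or K-975 at about 1 µM, to show how much suppression is achievable. Keep density consistent and avoid changing the medium at dosing, since both crowding and fresh serum shift these genes.

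Most of my effort would go into the two that worked. Reorder them as fresh powder, check identity and purity by LC-MS, and look for binding by thermal shift with purified TEAD. Then compare growth over five to seven days in NCI-H226 and a YAP-independent line. If they suppress target genes selectively without evidence of binding, check YAP phosphorylation and localization, as they may act upstream.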